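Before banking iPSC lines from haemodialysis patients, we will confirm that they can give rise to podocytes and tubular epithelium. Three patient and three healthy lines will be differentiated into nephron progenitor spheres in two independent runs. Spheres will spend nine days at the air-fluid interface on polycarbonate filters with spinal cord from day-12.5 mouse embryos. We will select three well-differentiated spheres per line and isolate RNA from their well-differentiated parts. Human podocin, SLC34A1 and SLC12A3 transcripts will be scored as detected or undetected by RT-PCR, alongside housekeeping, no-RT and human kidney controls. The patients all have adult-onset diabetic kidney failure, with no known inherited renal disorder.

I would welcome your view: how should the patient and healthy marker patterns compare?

The question is whether each line can produce these cell types at all. Adult-onset diabetic kidney failure reflects years of metabolic injury to kidneys that generally developed normally, and reprogramming erases much acquired cellular state, so a block in nephron formation is not expected.

Carried-over mouse spinal cord could contribute RNA, but a false positive would require both appreciable expression of these kidney markers in that tissue and amplification by primers directed at human sequences. That combination is unlikely, and a spinal-cord-only sample would readily check it. Selecting well-differentiated regions could conceal even a large difference in efficiency, but it suits a test of capability, since one authentic positive region shows that a line can form the cell type.

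Patient and healthy lines should therefore show the same pattern, with podocin, SLC34A1 and SLC12A3 detected, supporting podocyte, proximal tubule and distal tubule differentiation, respectively. Housekeeping and human kidney controls should be positive, and no-RT controls negative. The transporters, particularly SLC12A3, may be faint or occasionally missed in immature tissue from either group. Matching positive patterns would support banking, without establishing equal efficiency or mature function.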